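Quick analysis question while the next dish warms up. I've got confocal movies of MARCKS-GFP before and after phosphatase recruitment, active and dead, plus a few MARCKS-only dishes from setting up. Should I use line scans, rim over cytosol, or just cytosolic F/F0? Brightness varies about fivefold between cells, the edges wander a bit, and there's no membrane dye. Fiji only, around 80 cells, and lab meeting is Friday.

Use cytosolic F/F0. It normalizes the brightness differences, tolerates wandering edges and needs no membrane marker. MARCKS release will show as a rise. Rim measurements would be fragile here, and 80 line scans would eat your week.

In Fiji, subtract the background measured in a cell-free area, then draw one cytosolic ROI per cell, clear of the nucleus, bright vesicles and edge. A minimum intensity projection helps you find the area that stays inside the cell throughout. Save the ROIs, run Multi Measure, and divide each trace by its mean before recruitment. Take one value per cell from a fixed plateau window, the same for active and dead.

Use the MARCKS-only dishes to check bleaching and drift, provided the settings match. Dead enzyme is your real control. Exclude cells for focus jumps or failed recruitment, never for lack of response, and plot response against starting brightness to see whether high expressers behave differently.

For Friday, show mean traces, per-cell plateau values colored by dish, and one before and after image pair with a line scan about five pixels wide. Run any statistics on independent experiment means. For the dish warming now, get ten baseline frames and keep some empty background in view.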